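A negative result has a time limit attached, and if quicker cases set that limit, it may only mean that you left too soon. Consider enzymes that dissolve bacterial walls. Some damaged variants do nothing visible for an hour, then clear the suspension briskly. A run just long enough for the intact enzyme lists them as dead.

Or consider tracing oil-eating microbes by feeding a methane-producing culture isotope-labelled hexadecane. Consumption can trail that of ordinary hexadecane by weeks, a delay still unexplained. Collect the DNA on the accustomed day and too little may carry the label, although the organisms are perfectly capable.

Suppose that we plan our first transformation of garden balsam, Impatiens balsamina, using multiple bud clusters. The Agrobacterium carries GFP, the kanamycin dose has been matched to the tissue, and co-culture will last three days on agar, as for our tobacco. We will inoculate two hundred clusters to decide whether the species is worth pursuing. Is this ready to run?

All two hundred face a single cutoff chosen for something else, and replication cannot reveal what would have happened after it. Tobacco is our intact enzyme, and balsam might be the lagging variant. If so, we would drop a workable species.

We have a particular reason to wonder. Bud clusters of Impatiens walleriana respond poorly to two or three days of co-culture and well to six or seven. The cause is unknown, and balsam may differ, since peony does best at about three.

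So divide those clusters among three, five, six, seven and nine days. Unlike a cloudy tube, our tissue can be overgrown while we wait. Swap the agar for filter paper with 40 µL of inoculation medium per 100 mm dish of ten, which protects I. walleriana for up to ten days. Score fluorescence, browning and overgrowth at the same time after inoculation, repeat the experiment, and choose the shortest co-culture that gives nearly full expression with healthy shoots.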